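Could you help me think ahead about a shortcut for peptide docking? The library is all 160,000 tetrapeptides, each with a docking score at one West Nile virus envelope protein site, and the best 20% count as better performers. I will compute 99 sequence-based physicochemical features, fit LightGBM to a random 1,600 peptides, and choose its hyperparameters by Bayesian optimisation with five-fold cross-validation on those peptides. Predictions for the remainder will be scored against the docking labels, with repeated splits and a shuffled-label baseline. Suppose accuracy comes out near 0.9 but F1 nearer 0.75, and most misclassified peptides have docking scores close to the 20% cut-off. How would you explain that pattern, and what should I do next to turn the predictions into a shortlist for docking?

The two metrics can be reconciled by counting. Among 100 peptides, 20 are true better performers. Ten errors and an F1 of 0.75 imply about 15 true positives, five false positives, five false negatives and 75 true negatives. Precision and recall are therefore both near 0.75, and specificity is near 0.94. Accuracy looks better because it credits the many easy negatives, which F1 ignores. Rejecting everything would already give 0.80 accuracy, while random selection of a fifth would give an F1 near 0.20.

The seemingly neutral labelling step also does something to the data: it puts nearly identical scores into opposite classes. Small prediction errors, or variation from conformer sampling, then flip labels near the boundary. This would damage a shortlist if the missed peptides included many of the very best, but errors concentrated at the cut-off suggest otherwise. Recall within the top 1% of docking scores will show this directly.

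Random splitting also places close sequence relatives in the training and test sets. That could flatter predictions for longer or modified peptides, but here the remaining tetrapeptides are exactly the intended population. With tuning confined to the 1,600 training peptides, the evaluation is fair.

The pattern is thus best read as a useful classifier facing class imbalance and a hard threshold on a continuous score. The next step is to rank the remaining 158,400 peptides by predicted probability and plot recovery of the top 20% and top 1% against the number selected. Docking roughly the first 32,000 should recover about three quarters of the better performers, while a shorter list should be purer but less complete. For a new screen, choose that depth from out-of-fold predictions and the docking budget, include some diverse and borderline sequences, and retrain as scores arrive. The shortlist will be enriched for good docking scores, with binding still to be measured.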